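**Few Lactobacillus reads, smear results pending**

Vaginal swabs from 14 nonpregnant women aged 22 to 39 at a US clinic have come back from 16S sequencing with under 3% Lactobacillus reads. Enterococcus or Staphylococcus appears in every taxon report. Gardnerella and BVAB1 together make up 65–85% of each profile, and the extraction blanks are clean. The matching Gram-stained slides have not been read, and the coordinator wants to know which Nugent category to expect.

Expect scores of 7–10, and get there in the usual way, by translating taxa into morphotypes and adding the points.

That translation misleads when Lactobacillus, Gardnerella and BVAB1 are all scarce. In particular, communities dominated by Enterococcus or Staphylococcus most often score 0–3, although the arithmetic suggests 4–6. Here Gardnerella and BVAB1 supply most of the reads in every sample, so the presence of those cocci calls for no adjustment.

1. Map Lactobacillus to large Gram-positive rods, Gardnerella and Prevotella to small Gram-variable or Gram-negative rods, and BVAB1 to curved rods. Cocci earn no points.

2. Allow about 3 or 4 points for scarce lactobacilli. The scale gives 4 for none per oil-immersion field, 3 for an average below one, 2 for one to four, 1 for five to thirty, and 0 for more.

3. Allow about 4 points for abundant small rods. This scale uses the same count bands in the opposite direction, from 0 points for none to 4 for more than thirty.

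4. Allow up to 2 points for curved rods, especially where BVAB1 is plentiful. They earn 0 when absent, 1 when present at up to four per field, and 2 at five or more.

5. Add the three components, which gives 7–10. Report this as the likeliest category, since read proportions cannot supply exact cell counts. Confirm that the clinic starts its high category at 7, because some schemes start it at 8.

6. Have the slides read as normal by someone who has not seen the profiles, and replace each prediction with the observed score. If a slide disagrees, look at it again before suspecting an error in either measurement.

The coordinator can plan on mostly high scores for this batch.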